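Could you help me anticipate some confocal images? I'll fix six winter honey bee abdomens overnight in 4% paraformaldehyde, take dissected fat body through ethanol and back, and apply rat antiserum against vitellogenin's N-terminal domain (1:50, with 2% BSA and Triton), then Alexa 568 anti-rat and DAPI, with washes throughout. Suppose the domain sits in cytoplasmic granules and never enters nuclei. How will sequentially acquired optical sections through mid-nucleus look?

You should see blue DAPI-stained nuclei surrounded by red Alexa 568 puncta, with nuclear interiors at background in the red channel. The granules should be most conspicuous in trophocytes, which make and store vitellogenin and are usually well stocked in winter bees. Ethanol will extract much of the lipid, so the former droplets will appear as dark, rounded holes, with stained cytoplasm running between them.

The thing that could undo this picture is cytoplasmic signal appearing to lie inside a nucleus. Trophocyte nuclei are often irregular and indented by neighbouring droplets, so a granule in a fold can look enclosed, and granules above or below can contribute out-of-focus light. For this to give convincing nuclear staining, however, the optical section would have to be about as thick as the nucleus. With a high-aperture objective and a pinhole near one Airy unit, your section will be roughly a micrometre thick, while these nuclei are several micrometres or more across. A central plane therefore excludes most of the overlying and underlying cytoplasm. An occasional granule in a fold will sit in a DAPI-poor notch that joins the cytoplasm in adjacent planes. Sequential acquisition and the wide spectral separation of the dyes also make DAPI bleed-through into the red channel negligible.

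The straightforward expectation holds. Mid-nuclear sections will show red granular cytoplasm, interrupted by dark vacuoles, around blue nuclei that lack specific red signal. Some granules may press against the nuclear edge, but the merged images will show essentially no overlap within the nucleus.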